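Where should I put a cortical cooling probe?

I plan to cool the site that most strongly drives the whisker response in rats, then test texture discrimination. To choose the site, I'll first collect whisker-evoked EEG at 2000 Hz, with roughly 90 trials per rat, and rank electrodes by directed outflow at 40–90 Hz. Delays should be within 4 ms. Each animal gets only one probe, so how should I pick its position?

Base the position on trials fitted one by one. At your sampling rate, a General Linear Kalman Filter fitted to all trials together with typical constants can't tell the real driver from the next candidate, even with a superb fit. You could end up cooling the wrong site.

Stay at 2000 Hz, choose eight lags, and set both adaptation constants to 0.02. Filter each trial, compute its squared partial directed coherence, and only then average. This identifies the driver in such recordings. Put the probe where the averaged 40–90 Hz outflow is greatest.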